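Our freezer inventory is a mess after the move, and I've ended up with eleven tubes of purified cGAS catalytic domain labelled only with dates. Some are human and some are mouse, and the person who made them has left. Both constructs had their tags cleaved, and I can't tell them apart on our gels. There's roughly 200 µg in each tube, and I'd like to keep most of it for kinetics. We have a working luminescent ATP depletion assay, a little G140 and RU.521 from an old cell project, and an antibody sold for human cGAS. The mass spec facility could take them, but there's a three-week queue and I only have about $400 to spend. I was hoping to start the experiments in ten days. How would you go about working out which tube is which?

I'd type them with your two inhibitors in the ATP depletion assay. G140 is roughly 30-fold more potent against human cGAS, while RU.521 prefers mouse by a similar margin, so the species should give opposite patterns. This takes two or three days and under 10 µg per tube.

1. Thaw each tube on ice once, take a test sample and snap-freeze the rest in aliquots.
2. Use your working conditions, or start with 100 nM enzyme, 100 µM each of ATP and GTP, and 10 ng/µL long dsDNA in 20 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl2. Find a time for each tube that consumes 30 to 50% of the ATP, since exhausting it hides inhibition. Human enzyme may need several hours.
3. Test each inhibitor at 0.03, 0.1, 0.3, 1, 3 and 10 µM in duplicate, with matched DMSO. Include no-inhibitor and no-DNA controls, plus compound without enzyme to catch luciferase interference.
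4. Call a tube human if G140 is much more potent than RU.521, and mouse if RU.521 matches or beats G140. Trust the clustering more than published IC50 values, which depend on conditions.
5. Send one tube from each group for intact mass now. Two samples should fit your budget, but get a quote. You can start on time and have confirmation before writing anything up.

If the old compounds inhibit nothing, compare activation by a roughly 20 bp duplex and long DNA at equal mass concentration. Mouse cGAS responds much better to short DNA than human does. Any tube that stays ambiguous or inactive should sit out the kinetics, and ambiguous ones can go for mass spec.

Use the antibody only as supporting evidence, blotting about 20 ng per tube. It may cross-react with mouse, or recognise the N-terminal region your constructs lack, so check its immunogen first.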